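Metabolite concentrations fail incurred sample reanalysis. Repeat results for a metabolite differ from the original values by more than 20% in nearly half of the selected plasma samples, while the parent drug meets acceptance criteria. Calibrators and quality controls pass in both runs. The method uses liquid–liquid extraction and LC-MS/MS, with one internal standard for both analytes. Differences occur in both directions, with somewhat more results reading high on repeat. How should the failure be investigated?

The leading suspect is that the shared internal standard does not track the metabolite through extraction or ionization. That fits scatter in both directions with a passing parent, and QCs in pooled plasma can conceal it. Conversion of a labile conjugate comes next, given the upward tendency, followed by a coeluting isomer or inconsistent integration.

Hold metabolite reporting and open a documented investigation. Plot percentage differences against concentration, subject, time point, storage time and internal standard response, and review the chromatograms. Scatter confined to the lowest concentrations suggests inadequate sensitivity.

Then test these causes using failing and passing samples. Measure recovery and matrix factor in at least six plasma lots, and assay study samples in replicate, both neat and diluted fivefold with blank plasma. Poor replication implicates extraction, while a dilution shift suggests matrix effects. Use a stable isotope labeled metabolite standard and tighten buffering and mixing, or use a close analog with SPE if none is available.

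Compare freshly thawed incurred aliquots with others held for 4 and 24 hours or refrozen. A rise indicates conversion, usually controlled by cold handling and suitable pH. A slower gradient will expose isomers or conjugates fragmenting in the source.

Revalidate the changes and repeat ISR, requiring two thirds of results within 20% of the pair mean. Reanalyze affected samples, unless conversion during storage has compromised them.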